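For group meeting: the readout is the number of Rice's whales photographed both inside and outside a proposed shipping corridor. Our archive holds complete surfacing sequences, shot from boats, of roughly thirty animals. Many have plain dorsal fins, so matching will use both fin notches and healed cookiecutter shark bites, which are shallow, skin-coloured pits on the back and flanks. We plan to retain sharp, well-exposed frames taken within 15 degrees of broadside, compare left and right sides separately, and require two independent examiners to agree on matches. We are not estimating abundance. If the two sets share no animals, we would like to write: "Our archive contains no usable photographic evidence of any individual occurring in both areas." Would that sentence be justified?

The sentence claims only an absence of evidence, so the small sample and unphotographed crossings don't undermine it. It does describe the whole archive, though, while we would search only selected frames. I therefore need the matching to be reliable and the discarded frames to contain no usable identifications.

Comparing sides separately avoids treating opposite flanks as comparable, and two examiners guard against false matches. A plain-finned whale showing its left side in one area and its right in the other would be missed, but that really is a lack of usable evidence.

That leaves the assumption that sharp, well-exposed, broadside frames are the informative ones. For fin notches this holds, because they are features of an outline best seen side-on. But many of these animals have plain fins, so their identity rests on the bites. A shallow, skin-coloured pit has almost no pigment contrast. It shows through shading and reflection, which depend on the angles between light, skin and camera. An excellent broadside frame could make a scarred flank look smooth, while an oblique frame moments later reveals the pits as the whale arches or rolls. Different stretches of flank also emerge during a surfacing.

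Our filter could therefore discard the only frames that identify an animal. A second examiner wouldn't help, since both would see the same selection. I don't know whether this has happened, but one recoverable match would make the sentence false, and with complete sequences of about thirty animals, looking is manageable.

I wouldn't write the sentence on the present plan. I would go through each full sequence, including oblique frames, assemble each side's scar pattern from wherever it is legible, and have both examiners match those records. If the two areas still share no animals, the sentence is justified.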